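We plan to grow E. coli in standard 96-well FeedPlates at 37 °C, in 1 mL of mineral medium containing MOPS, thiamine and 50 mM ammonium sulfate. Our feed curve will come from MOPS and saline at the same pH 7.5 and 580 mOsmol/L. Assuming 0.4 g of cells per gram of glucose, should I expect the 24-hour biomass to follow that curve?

Your curve will be measured in one liquid and applied in another. A substitute reproduces the properties you thought to match, but any omitted ingredient that acts on the device goes unrecorded. Here the omission that matters is ammonium. The buffer will suggest around 7 mg of glucose by 24 hours, while your medium receives about 3 mg, so healthy cells could appear to have a poor yield.

In standard plates, ammonium roughly halves measurable glucose delivery, levelling off above about 20 mM, and you have 100 mM. Ammonia may react with glucose inside the silicone, and whether cells can use the products is unknown. Make the curve in your complete medium without cells, assaying three wells per time point and weighing to correct for evaporation. Fit a line with an intercept, expecting about 0.093 mg/h and 0.9 mg. At your assumed yield, that glucose supports roughly 1.2 mg of new biomass per well.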